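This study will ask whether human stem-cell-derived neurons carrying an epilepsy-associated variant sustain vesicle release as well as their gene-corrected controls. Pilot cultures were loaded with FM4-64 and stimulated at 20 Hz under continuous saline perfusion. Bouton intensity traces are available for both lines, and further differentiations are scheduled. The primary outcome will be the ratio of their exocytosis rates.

Rates will come only from recordings in which a β-cyclodextrin scavenger, initially 1 mM Advasep-7, flows with glutamate receptor blockers during the wash, baseline and entire stimulus. Perfusion alone may leave FM4-64 in fused membrane until it is internalized. This lowers the apparent rate, and a difference in retrieval between lines could pass for a difference in release. Pilot traces will therefore not be pooled with new data.

Clearance will be validated in each line, because the supporting evidence comes from hippocampal cultures and is inconsistent across laboratories. We will measure FM4-64 destaining with and without scavenger, alongside rapidly dissociating FM2-10 with scavenger. The genotype comparison will proceed only when FM2-10 gives no further acceleration.

Runs whose baseline declines by over about 1.5% per minute will be excluded. Fluorescence remaining after a final 100-second, 20 Hz train will be subtracted before normalization to baseline. For each 20-second window, we will calculate k = (F(start) − F(end))/(20 seconds × F(start)). Ratios will be reported by window unless k is constant.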